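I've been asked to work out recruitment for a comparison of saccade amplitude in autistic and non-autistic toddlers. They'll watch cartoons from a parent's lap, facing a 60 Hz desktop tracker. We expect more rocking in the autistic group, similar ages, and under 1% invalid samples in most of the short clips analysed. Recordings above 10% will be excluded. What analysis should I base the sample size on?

Before counting children, I notice that a habit of one group could affect the measuring itself. If a score shifts with such a habit, more participants only make the wrong answer more precise. Microbiologists meet this when ranking surfactants by the halos around colonies. Width reflects travel as well as activity, probably through solubility, and no number of replicate plates removes that.

For me, rocking could mean brief tracking failures. At 60 Hz a saccade gets very few samples, so losing one might shorten or erase it. I could power the study beautifully to find smaller saccades that are really patchier recordings. I only suspect this for our tracker, so the pilot should plot amplitude against loss and show whether the groups overlap.

Unequal loss can matter well below the exclusion limit, so I'll size the study for `amplitude ~ group + age + sex + percent_invalid`, keeping loss continuous. The term stays even if autism explains the rocking, because an effect passing through tracking failure isn't eye behaviour. I'll simulate with the pilot's correlation between group and loss, which will cost precision, and specify that both adjusted and unadjusted estimates be reported.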